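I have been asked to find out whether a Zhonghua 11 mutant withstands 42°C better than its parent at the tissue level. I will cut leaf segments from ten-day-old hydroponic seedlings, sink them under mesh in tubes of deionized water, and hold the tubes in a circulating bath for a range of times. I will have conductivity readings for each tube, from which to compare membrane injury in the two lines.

The cultivar and temperature make me think about humidity. When intact Zhonghua 11 seedlings stand for days in air at 42°C, their shoots dehydrate even though the roots are in solution. They survive better in saturated air, and a water-conserving mutant has less of an edge there. To explain survival in that setting, I would need two humidities and leaf water measurements.

My segments, though, will be underwater for the whole treatment. They have no surface exposed to drying air, so the humidity above the bath is irrelevant. The ordinary leakage assay will do.

First, I will cut equal lengths from the same leaf position and rinse them, so that sap from the cut ends does not inflate the readings. Each replicate tube will get tissue from different plants, with the same number of segments and the same volume of water.

Next, I will bring the tubes to 42°C, checking with a probe in a spare tube, and push the segments under the mesh. I will intermix the genotypes in the rack and keep matching tubes at 28°C to show how much leakage comes from handling.

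At each time point, I will remove a set from both lines, cool it, allow the same leakage period for every tube, and read conductivity at room temperature. Then I will boil the tubes to release the remaining electrolytes, cool them, restore any lost volume and read them again. After subtracting the water blank, percentage leakage is 100 times the first reading divided by the second.

Finally, I will plot leakage against heating time, with each line's unheated controls alongside. If heat raises leakage consistently less in the mutant, I will report that its submerged leaf tissue suffers less membrane injury at 42°C. I am booking one bath and going ahead.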